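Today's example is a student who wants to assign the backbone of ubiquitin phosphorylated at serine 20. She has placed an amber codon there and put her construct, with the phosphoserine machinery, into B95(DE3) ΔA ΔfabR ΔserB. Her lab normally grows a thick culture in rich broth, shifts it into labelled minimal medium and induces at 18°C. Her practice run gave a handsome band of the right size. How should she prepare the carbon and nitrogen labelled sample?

She should grow the cells from low density directly in complete labelled medium, and keep them warm during expression. That decision outweighs everything else today.

Why abandon a routine that gave such a good band? Her strain has no release factor 1. When phosphoserine incorporation falters, near-cognate tRNAs put in ordinary amino acids and the chain gets finished anyway. As much as nine tenths of that band could lack phosphate. Phosphatase inhibitors cannot protect something that was never there, and a fluorescent reporter would fool her too.

Here is the procedure. She picks about ten fresh cotransformants into 25 mL of buffered, glucose-rich, non-inducing medium, with 50 µg/mL ampicillin and 14 µg/mL chloramphenicol. Overnight at 37°C, this should reach an OD600 of 3–8. She dilutes it 1:100 into labelled Celtone complete, which also provides the serine her cells require. Notice that she is buying this as the entire medium. Each 500 mL baffled flask gets 100 mL and shakes at 200 rpm and 37°C. She never concentrates the cells. At an OD600 of 0.6–0.8 she adds 1 mM IPTG, staying at 37°C unless solubility forces her towards 25°C.

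The evidence for these conditions is narrow, and sites may differ, so she rehearses in the unlabelled medium first. She tries 25, 30 and 37°C, sampling after several hours and overnight. Purified samples go on a Phos-tag gel next to unphosphorylated ubiquitin. Shifted intensity over shifted plus unshifted intensity gives the phosphorylated fraction. That number picks the winner, and yield comes second.

How many litres? Divide the phosphoprotein mass she needs by the product of purified yield per litre, that fraction and downstream recovery.

Finally, she checks the labelled batch by Phos-tag and mass spectrometry. Phosphate loss leaves serine, 80 Da lighter, while misreading leaves something else, often glutamine. She should expect 10–20% unmodified protein even now, and try ion exchange if it interferes.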